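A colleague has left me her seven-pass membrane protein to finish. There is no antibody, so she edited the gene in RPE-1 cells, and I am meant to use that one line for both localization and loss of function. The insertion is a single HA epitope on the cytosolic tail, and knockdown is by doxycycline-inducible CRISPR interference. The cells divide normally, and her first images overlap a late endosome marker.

Using one line for both jobs would bother me if depletion relied on a degron attached to the protein. Such fusions can pile up in the endoplasmic reticulum or Golgi without slowing growth. Her knockdown acts on transcription, though, and the protein carries only about 1 kDa of epitope. This is already the kind of line I would choose for localization, and the signal lies beyond those early compartments.

I will carry on with it, completing the marker co-stains in uninduced cells and then adding doxycycline alongside a nontargeting guide control.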